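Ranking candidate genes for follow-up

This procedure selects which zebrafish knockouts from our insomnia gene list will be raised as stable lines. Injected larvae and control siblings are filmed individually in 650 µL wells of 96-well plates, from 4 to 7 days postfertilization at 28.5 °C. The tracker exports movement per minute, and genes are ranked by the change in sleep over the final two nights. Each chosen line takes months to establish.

Multi-day sleep data come from wells that evaporate if left open, so salinity swings even with daily refills. This may explain the reportedly weaker behavior in open plates, though the link is untested.

1. Fill wells to the rim, dry the rims, and apply optical qPCR film to stop evaporation. Larvae this age tolerate sealing despite concerns about oxygen.
2. Calibrate tracking with the film on, since it can affect detection.
3. Keep the plate closed throughout, because refilling disturbs sleep.
4. Before ranking genes, exclude leaking wells and those with bubbles, which can corrupt tracking. Load spare larvae to compensate.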